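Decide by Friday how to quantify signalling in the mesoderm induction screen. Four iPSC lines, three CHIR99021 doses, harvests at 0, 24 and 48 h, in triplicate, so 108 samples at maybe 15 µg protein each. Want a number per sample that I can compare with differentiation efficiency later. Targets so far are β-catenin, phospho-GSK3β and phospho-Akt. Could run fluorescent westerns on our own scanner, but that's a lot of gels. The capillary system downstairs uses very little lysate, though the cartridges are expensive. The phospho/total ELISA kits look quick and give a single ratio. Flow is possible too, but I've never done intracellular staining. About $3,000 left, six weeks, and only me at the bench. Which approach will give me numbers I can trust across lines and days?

I'd use fluorescent westerns on your own scanner. They fit your budget, need no new skills, and can be compared across days with a shared reference lysate.

Make β-catenin the main measurement and drop phospho-GSK3β, because CHIR inhibits the kinase independently of Ser9 phosphorylation. Keep phospho-Akt only if you have a separate question about it.

1. Share the 0 h sample across doses within each line and replicate. That cuts 108 samples to 84, which fit on four 26-well midi gels or eight 15-well minis.
2. Spend the first week piloting one line with and without CHIR, including a 2.5 to 20 µg dilution series to check linearity. Junctional β-catenin is abundant in iPSCs and can mask the rise, so compare whole lysate with a cytosolic digitonin extract.
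3. Run three independent differentiations in weeks two to four, fixing seeding density and time since feeding. Keep sister wells for efficiency, since it varies between runs.
4. Aliquot one large pool of treated lysate and load it twice on every gel. Spread the lines across gels, and use one antibody lot.
5. Load about 7 µg if the pilot allows, leaving enough for a rerun. Divide β-catenin by the total protein stain, then by the pooled reference. Keep both this value and the fold change from 0 h.

Allow roughly $1,500 for reagents, and leave the last two weeks for blots and repeats.

If the pilot's response barely exceeds the replicate scatter, switch to qPCR for AXIN2 and TBXT, which usually gives a much wider range. It is worth freezing a spare well for RNA at every harvest anyway.

The capillary system is better if lysate proves limiting and the quote fits. ELISA kits for three targets would probably consume your budget. Their single ratio can also mislead, since a day or two of CHIR can lower total GSK3β in some cells, raising phospho/total with no gain in phosphorylated protein. Flow is worth learning only if you need the fraction of cells responding.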